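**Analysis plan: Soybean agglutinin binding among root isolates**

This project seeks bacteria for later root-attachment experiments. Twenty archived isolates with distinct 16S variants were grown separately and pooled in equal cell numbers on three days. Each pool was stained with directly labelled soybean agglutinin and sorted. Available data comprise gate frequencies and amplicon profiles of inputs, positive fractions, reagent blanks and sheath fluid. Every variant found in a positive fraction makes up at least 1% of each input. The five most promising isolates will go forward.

Rank the isolates by estimated binding probability, f × p / u, calculated separately for each pool. In this expression, f is the proportion of events in the positive gate, p is the isolate's share of positive-fraction reads, and u is its share of input reads. Dividing by the measured input matters even with equal pooling, because equal cell numbers seldom yield equal read counts.

One ranking will suffice. It would be incomplete if some variants recurred in positive fractions while going undetected in the inputs, as happens when sorting concentrates scarce binders or stray cells that bind. Such variants would lack a denominator and would need comparison with blanks and direct testing in culture. In these pools, everything recovered by sorting is at least 1% of each input, so every candidate can be scored.

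The work will proceed in this order.

1. Review the reagent and sheath-fluid blanks for general contamination. Retain variants detected in all three inputs and exceeding 0.1% in two or more.

2. Compute the three scores for each retained variant and order the variants by their means. Show the daily values too, so that disagreement between pools is visible.

3. Plot score against input abundance, and investigate any trend before selecting isolates.

4. Revive the five leaders from the archive. Use the medium and growth phase used for pooling, because both can affect surface sugars.

5. Assay each isolate by flow cytometry over a lectin titration that includes the sorting concentration. Run unstained controls. The directly labelled lectin needs no detection-antibody control.

6. Repeat the staining with GalNAc as the competing sugar, and classify any signal that cannot be blocked as nonspecific.

The report will give each tested isolate's score and blocking result. Isolates with sugar-inhibitable staining will enter the attachment experiments, while those that fail to stain will be listed as unconfirmed under the conditions tested.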